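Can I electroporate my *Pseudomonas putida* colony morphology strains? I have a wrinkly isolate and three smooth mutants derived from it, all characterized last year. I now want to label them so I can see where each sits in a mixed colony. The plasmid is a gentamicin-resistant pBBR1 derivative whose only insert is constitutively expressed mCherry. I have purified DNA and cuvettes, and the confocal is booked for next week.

Yes, go ahead and electroporate.

Delivery becomes a concern when a pBBR1 plasmid carries the diguanylate cyclase gene rup4959. There is limited evidence that electroporation rearranges those constructs while conjugation does not. Since the plasmid is what drives wrinkling in such experiments, a broken copy can make a mutant look falsely smooth. That justifies triparental mating, scoring 50 exconjugants, and curing and retesting smooth strains.

Your only insert is mCherry, and your strains had their morphologies before receiving any marker. Sharing the pBBR1 backbone is no reason to take on that extra work. A standard protocol will do.

1. Grow each strain overnight in LB at 30°C. Disperse any clumps in the wrinkly culture by pipetting.
2. Pellet a few milliliters, wash two or three times in room-temperature 300 mM sucrose, and resuspend in about 100 µL of the same solution. Wash thoroughly, because leftover salt causes arcing.
3. Add roughly 50–100 ng of plasmid and transfer the cells to a 2 mm cuvette. Prepare a sample without DNA as well.
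4. Pulse at 2.5 kV, 25 µF and 200 Ω.
5. Add 1 mL LB immediately and shake for one to two hours at 30°C.
6. Plate dilutions on LB with gentamicin at your usual selective concentration, and incubate at 30°C for one or two days. The sample without DNA should give no colonies.
7. Restreak two or three transformants per strain, confirm red fluorescence, and freeze stocks.

Before imaging, grow each labeled strain beside its unlabeled parent to confirm that growth and appearance are similar, as you would with any marker. If the mixed colonies will grow without gentamicin, check that the label is retained for that long. You should be ready in time for your booking.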